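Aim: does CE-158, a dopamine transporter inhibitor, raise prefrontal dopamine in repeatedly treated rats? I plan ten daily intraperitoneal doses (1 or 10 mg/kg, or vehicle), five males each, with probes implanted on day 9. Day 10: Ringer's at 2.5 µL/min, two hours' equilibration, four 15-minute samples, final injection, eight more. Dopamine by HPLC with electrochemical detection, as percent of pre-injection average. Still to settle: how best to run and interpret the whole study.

A post-injection rise above vehicle, especially if larger at 10 mg/kg, would mean that CE-158 raises prefrontal extracellular dopamine in repeatedly treated rats. Any rise may be modest, since the noradrenaline transporter clears much of the dopamine there. Vehicle accounts for the brief increase from handling.

Could nine earlier doses shift baseline enough to mislead? The same absolute increment would look twice as large on a halved baseline, which matters when comparing effect sizes between doses. However, dividing by a rat's own baseline cannot turn a flat trace into a rise or a rise into a fall. Hiding a clear response would take a greatly elevated baseline about a day after the last dose, and that would show in the four pre-injection samples. HPLC already supplies those concentrations, so I will tabulate them by group beside the percentages, allowing for variation in probe recovery.

I will keep dosing times fixed, balance groups across dialysis days, collect each 37.5 µL sample chilled into acid, correct for tubing dead volume and verify probe placement histologically. Analysis will use a treatment-by-time repeated-measures model, with each rat's two-hour area under the curve as the summary. With five per group, small effects may be missed.

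The straightforward reading holds. Percent of baseline suits this question, and a sustained rise over vehicle will show that the tenth dose raises prefrontal dopamine.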